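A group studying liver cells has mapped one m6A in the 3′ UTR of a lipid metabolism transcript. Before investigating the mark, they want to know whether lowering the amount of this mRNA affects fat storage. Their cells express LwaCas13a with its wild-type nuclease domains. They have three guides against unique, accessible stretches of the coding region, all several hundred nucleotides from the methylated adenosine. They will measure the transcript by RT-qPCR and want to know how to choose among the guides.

The design rule follows from what must happen after the guide binds. When inactive LwaCas13a carries the ALKBH5 catalytic domain on a short linker, the signal depends on that domain reaching one particular base. Its reach appears very limited, so the spacer should cover the m6A.

Here the LwaCas13a is an active nuclease. Binding triggers cleavage, and the cut transcript is degraded wherever its methyl group happens to lie. Distance from the m6A therefore does not enter the design, and the three coding-region guides are suitable as they stand.

The measurement follows from amplification. Product roughly doubles each cycle, so the starting amount is proportional to 2^(−Ct). Dividing by a stable reference transcript gives 2^(−ΔCt), where ΔCt is target Ct minus reference Ct. Dividing again by the value for a non-targeting guide gives the fraction remaining, 2^(−ΔΔCt). Knockdown is one minus that fraction.

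The group should take the two guides with the strongest knockdown, check that the cells stay healthy, and ask whether both change fat storage in the same way.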